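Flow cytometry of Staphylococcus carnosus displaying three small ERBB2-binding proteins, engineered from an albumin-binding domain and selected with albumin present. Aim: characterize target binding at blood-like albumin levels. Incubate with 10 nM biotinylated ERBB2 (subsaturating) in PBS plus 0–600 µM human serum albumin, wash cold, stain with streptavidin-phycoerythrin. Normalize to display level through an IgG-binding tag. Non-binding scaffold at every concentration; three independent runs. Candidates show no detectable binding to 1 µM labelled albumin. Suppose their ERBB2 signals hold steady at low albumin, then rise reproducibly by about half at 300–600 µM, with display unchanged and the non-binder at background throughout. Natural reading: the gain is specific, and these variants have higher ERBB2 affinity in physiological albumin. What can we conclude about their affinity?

Let's start with what the cytometer sees, which is biotinylated ERBB2 still on the cell after washing. At a subsaturating concentration, that could rise with tighter binding, but also with more available ERBB2 or better retention through the wash.

Display is unchanged, so we aren't just seeing more binder. The non-binder stays at background, which argues against general stickiness. But suppose albumin made ERBB2 more available to any binder. The non-binder would still read zero, so it can't tell us whether the gain has anything to do with these variants.

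Could albumin do that? It might stop ERBB2 sticking to the tube, though I'd expect that protection to level off well below 300 µM. However, 600 µM is about 40 grams per litre, enough to occupy several percent of the volume and exclude a large protein like ERBB2 from considerably more. Crowding could plausibly raise its effective concentration by half, and would appear over just this range. That would favour binding for almost any ERBB2 binder. Something carried in with the albumin could also act on the target at these doses.

What about albumin acting directly on the variants? Given their ancestry and selection, it's tempting, and the negative test at 1 µM doesn't exclude it. With a dissociation constant of 500 µM, occupancy would be only 0.2% in that test but over half at the top dose. So both explanations survive, and they predict the same curve.

We could therefore conclude that ERBB2 binding is retained at blood-like albumin levels, with a higher signal, but not that affinity has increased. Before claiming that, I'd titrate ERBB2 to saturation at low and high albumin, alongside an unrelated ERBB2 binder displayed the same way. Only a shift in apparent dissociation constant beyond that binder's would support an affinity gain particular to these variants.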